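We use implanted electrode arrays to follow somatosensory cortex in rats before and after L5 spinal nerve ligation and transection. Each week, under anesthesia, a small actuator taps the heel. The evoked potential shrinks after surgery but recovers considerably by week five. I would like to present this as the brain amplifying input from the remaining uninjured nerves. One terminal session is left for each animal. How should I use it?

Cut L5 again during that session, recording the same heel taps immediately before and afterward. Severed L5 axons can grow around the ligature and rejoin the sciatic nerve, conducting by two weeks and reaching the paw by three to four. A cortical electrode cannot tell which root delivered a signal, so returning L5 input could look just like amplification.

Expose the injury and examine its ventral surface with a dissecting microscope. Young regrowth is translucent and whitens later, and it can pass beside a perfectly secure knot. Collect your baseline, free the stump, and divide it along with every new strand at the original injury site. Repeat the taps at the same anesthetic depth. Finish by cutting L5 dorsal root filaments centrally and recording from them across most of the root. Sciatic stimulation should evoke nothing.

You can then assign the surviving cortical potential to spared afferents. The lost portion is harder to interpret, because re-cutting can also remove most spontaneous L5 discharge, which may change central excitability. Show both recordings and state that limit.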